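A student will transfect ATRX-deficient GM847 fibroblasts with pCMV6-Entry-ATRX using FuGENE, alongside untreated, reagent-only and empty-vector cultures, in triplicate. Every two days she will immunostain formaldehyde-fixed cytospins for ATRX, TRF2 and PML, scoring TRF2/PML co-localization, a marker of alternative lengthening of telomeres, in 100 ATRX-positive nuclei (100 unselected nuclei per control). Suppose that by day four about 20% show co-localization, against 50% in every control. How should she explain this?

What are we counting? TRF2 overlapping PML marks telomeres in ALT-associated PML bodies. If ATRX did nothing, we would expect about half of the expressing nuclei to show them.

We are comparing selected expressers with unselected controls, so could expression itself be responsible? The empty vector doesn't fully exclude that. However, a nonspecific burden would have to remove these bodies from 60% of the cells that would otherwise have them. Ordinary plasmid expression has no evident route to so large a loss, and stress or arrest often increases them. Reagent and vector also produce no shift. An unrelated tagged protein, scored in the same way, would tighten the comparison, but this is an unlikely explanation.

Could the ATRX stain distort the count? ATRX itself localises to PML bodies, so bleed-through into the TRF2 channel would tend to create overlaps, whereas we see fewer.

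She should conclude that restoring ATRX suppresses this ALT marker, from about 50% to 20%, supporting ATRX as a repressor of ALT. The likely mechanism is that ATRX, with DAXX, deposits histone H3.3 at telomeres and reduces the replication stress that feeds recombination. Showing that ALT activity itself falls would take a further readout, such as C-circles.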